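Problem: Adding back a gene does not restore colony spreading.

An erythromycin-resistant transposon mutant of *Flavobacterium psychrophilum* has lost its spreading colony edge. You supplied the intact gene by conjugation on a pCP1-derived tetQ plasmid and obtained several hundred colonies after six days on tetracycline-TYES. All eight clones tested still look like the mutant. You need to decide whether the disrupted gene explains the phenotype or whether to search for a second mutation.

**Likely cause:** The clones may never have received the gene. Tetracycline-TYES can let hundreds of unchanged recipients form colonies within 6–7 days, so a crowded plate does not establish transfer.

**Remedy:** Postpone the mutation search and check the clones by plasmid extraction. If they lack it, replace tetQ with aac(6′)-aph(2″) and repeat on 10 µg/mL gentamicin, which suits erythromycin-resistant mutants. Check the selection with a matched plasmid-free donor mating. Collect colonies at 3–5 days, provided that control is blank. Judge spreading only in restreaked clones with confirmed plasmid.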